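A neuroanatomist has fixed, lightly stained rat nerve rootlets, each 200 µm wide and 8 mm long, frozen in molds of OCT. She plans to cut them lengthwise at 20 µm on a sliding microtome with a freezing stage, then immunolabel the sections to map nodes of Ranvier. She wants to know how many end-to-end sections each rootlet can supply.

Each stroke samples one depth. A straight rootlet of diameter d occupies depths 0 to d at one end. With length L and tilt θ, its other end lies about L tan θ deeper. A full-length section must cross both ends, which share only d − L tan θ of depth. At thickness t, therefore,

N ≈ (d − L tan θ)/t.

This gives ten sections when level, three at 1°, and none at about 1.4°. Squaring the block face leaves the rootlet's hidden slant uncorrected. However, a surface cut by the knife is parallel to every later stroke, so a rootlet resting on it has θ near zero.

She should therefore freeze plain OCT on the stage, plane it flat and leave the stage angle locked. She then frees the cold rootlet from its old OCT, lays its whole length against the bed, adds a little chilled OCT and freezes it immediately without melting the bed. After restoring knife clearance, she collects from the first trace of tissue. A spare rootlet will show whether labeling tolerates the handling.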